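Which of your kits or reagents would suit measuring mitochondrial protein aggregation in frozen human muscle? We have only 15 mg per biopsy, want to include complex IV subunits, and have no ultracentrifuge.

I'd use detergent fractionation and western blotting, which needs only standard reagents, a sonicator and a refrigerated microfuge. Aggregation dye kits can't identify individual proteins. You need dodecyl maltoside (DDM), protease inhibitors, urea, SDS, a BCA assay and antibodies to MT-CO1, MT-CO2 and COX4.

1. Pulverize the frozen biopsy and homogenize in 300 µL of 50 mM Tris pH 7.4 and 150 mM NaCl with inhibitors. Skip mitochondrial isolation, since recovery from small frozen samples is poor.
2. Dilute to 2 mg/mL with 1% DDM final, leave on ice for 30 minutes and save an input.
3. Sonicate half, starting with eight 5-second pulses on ice, since DDM alone can leave membrane subunits like MT-CO2 in the pellet and overstate aggregation.
4. Spin both halves at 20,000 × g for 30 minutes at 4°C, keep the supernatants and wash the pellets twice.
5. Dissolve the pellets in 8 M urea with 2% SDS. Stay at or below 37°C, because boiling aggregates MT-CO1.
6. Blot equal proportions and calculate each subunit's insoluble share, including citrate synthase to check for carryover or incomplete lysis. An excess over control muscle that survives sonication supports aggregation. Released material could be loose aggregates or unextracted membrane.

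Pilot on spare control muscle. Myofibrils give a large pellet even in healthy tissue and can trap mitochondria, so add a 0.6 M KCl wash if control subunits remain there.

This spin misses small aggregates, for which you could try a filter trap on the supernatant. For a broader survey, send the washed pellets for mass spectrometry.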